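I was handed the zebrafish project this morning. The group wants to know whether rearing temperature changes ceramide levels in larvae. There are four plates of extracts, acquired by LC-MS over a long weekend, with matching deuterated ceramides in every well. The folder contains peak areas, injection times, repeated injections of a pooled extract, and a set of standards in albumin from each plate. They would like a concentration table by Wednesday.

I could merge the standards, but that would leave any time trend in the results. Ceramide response ratios can shift over days despite matched labels, and a slope falling by a tenth makes late larvae read a tenth lower than early ones.

I'll fit each series separately as ratio = a + b × concentration, weighted 1/concentration. Each injection then gets (ratio − a)/b from the passing curve closest in time. I can't predict whether this run drifted, so I'll plot the slopes and check that the recalculated pool shows neither trends nor jumps.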